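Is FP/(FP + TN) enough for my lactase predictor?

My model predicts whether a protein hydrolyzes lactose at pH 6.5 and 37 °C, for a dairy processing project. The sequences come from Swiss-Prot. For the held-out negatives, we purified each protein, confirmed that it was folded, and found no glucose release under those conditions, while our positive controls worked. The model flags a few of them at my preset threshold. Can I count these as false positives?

Yes. Extra checking is needed when proteins are labeled negative just because their entries lack EC numbers or catalytic-activity annotations. Real enzymes can then hide among them and inflate the apparent error rate. Your negatives were assayed for the reaction you predict, under the relevant conditions, so that concern does not apply.

Divide the flagged negatives by all assayed negatives in the held-out set. Report the counts, a binomial confidence interval, the threshold and the assay's detection limit, and treat those calls as the model's mistakes.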